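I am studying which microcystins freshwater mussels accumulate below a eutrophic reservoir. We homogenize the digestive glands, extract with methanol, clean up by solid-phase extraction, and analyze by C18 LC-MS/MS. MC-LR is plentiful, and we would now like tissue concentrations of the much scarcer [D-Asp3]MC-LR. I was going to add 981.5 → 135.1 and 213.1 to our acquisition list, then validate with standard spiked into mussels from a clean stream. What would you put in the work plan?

I would change the ions and include exposed mussels in the validation. Along with MC-LR, your animals may have taken up dmAdda variants, which are isomers of [D-Asp3]MC-LR lacking a methyl on the Adda backbone. Certain of these emerge from C18 almost exactly with your target and generate both fragments you propose. An inflated value could then satisfy retention and ion-ratio criteria. Spiked clean mussels are useful for recovery, but they cannot test for this.

1. Build the assay around 981.5 → 539.3, with 981.5 → 375.2 as its qualifier and 599.4 as a further check. This choice matters most, because the variants carry their missing methyl elsewhere and give different masses for these fragments. Tune each transition with authentic standard.
2. Add channels for the variants at 553.3, 361.2 and 585.3. Treat a peak in all three at the target's retention time as evidence of dmAdda. A much earlier peak with 553.3, 375.2 and 585.3 fits the O-demethylated isomer instead.
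3. Demonstrate resolution from [Dha7]MC-LR, which would contribute to your quantifier. It normally travels with MC-LR, slightly behind the target, so MC-LR can stand in as a rough marker.
4. Measure quantitation limits in tissue extract for 539.3 and 375.2. Both are fainter than 135.1, and you may need longer dwell times or a more concentrated extract.
5. Retain 135.1 for comparison. In mussels from below the reservoir, derive one concentration from each of 539.3, 375.2 and 135.1 using its own standard curve. Agreement between the first two supports the result, and a higher third value suggests that isomers are hiding in the peak.
6. Where only 135.1 is measurable, enter the result as summed demethylated MC-LR isomers.

The bias may prove small, since typical variant levels are not established. Their identities also depend on high-resolution spectra rather than standards, so verify the transitions and elution order in your laboratory.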